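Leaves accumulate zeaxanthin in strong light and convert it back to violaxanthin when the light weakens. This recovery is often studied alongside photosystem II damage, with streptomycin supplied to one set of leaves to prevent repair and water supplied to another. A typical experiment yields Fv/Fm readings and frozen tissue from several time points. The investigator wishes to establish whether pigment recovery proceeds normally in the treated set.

Measure the pigments by HPLC in both sets, even when their Fv/Fm values agree. Streptomycin can slow epoxidation without causing detectable extra photoinhibition. Its action appears indirect, so the enzyme's nuclear encoding guarantees nothing.

From zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V), compute 100 × (Z + 0.5A)/(V + A + Z) from the end of exposure through four hours of dim light. A slower descent from a similar peak indicates reduced epoxidation. Documentation of this effect is still scant, so test your own material with enough replicates to distinguish about ten percentage points.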